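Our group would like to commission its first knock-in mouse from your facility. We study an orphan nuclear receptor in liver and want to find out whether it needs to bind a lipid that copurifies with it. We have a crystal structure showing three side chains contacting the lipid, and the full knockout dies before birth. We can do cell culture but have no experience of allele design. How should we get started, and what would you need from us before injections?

Start in cell culture by finding a mutation that prevents lipid binding but leaves the receptor otherwise intact. Try two or three substitutions at each contact, including bulky ones that block the pocket. Check lipid binding and folding with purified protein, then abundance, nuclear localisation, DNA binding and target gene expression in liver cells lacking the endogenous receptor. Pocket mutations can sometimes switch a receptor on, so compare with wild type at matched protein levels, with the lipid depleted if possible. Set aside mutants with raised basal activity, which could hide a need for the lipid.

If binding is essential, homozygous mutants may die like the knockout. I would therefore make a simple CRISPR point mutant, maintain it heterozygously and cross it to a floxed line. Giving adults AAV8-TBG-Cre then leaves only mutant receptor in hepatocytes. Compare these with identically treated wild-type/flox and flox/flox mice. Separately, intercross heterozygotes to test the requirement during development.

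If no floxed line exists, or the mutant interferes with wild-type receptor in cells, consider a Cre-activated knock-in, although it is harder to build.

Before injections, we would need:

- The gene, transcript and chosen substitution, using mouse numbering.
- Your structure and validation data, ideally with a backup mutation.
- Your background strain, available floxed lines and any heterozygous knockout phenotype.
- Animal approval covering possible lethality, plus funding and cage space.

We can then work through guide, donor and genotyping design with you. Allow roughly six to nine months from design to verified heterozygotes, and at least another six for experimental cohorts.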